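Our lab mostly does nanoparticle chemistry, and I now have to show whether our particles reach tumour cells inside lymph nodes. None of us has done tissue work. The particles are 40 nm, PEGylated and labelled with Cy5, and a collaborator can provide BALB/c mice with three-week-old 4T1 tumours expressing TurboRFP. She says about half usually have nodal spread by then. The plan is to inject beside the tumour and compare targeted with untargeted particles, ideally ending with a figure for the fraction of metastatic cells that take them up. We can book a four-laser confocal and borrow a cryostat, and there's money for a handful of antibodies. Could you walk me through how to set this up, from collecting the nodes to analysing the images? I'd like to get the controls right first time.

I'd count cells in frozen sections, piloting three mice first. Follicular dendritic cells (FDCs) can hold tumour-derived tdTomato without metastasis, so check for TurboRFP on them in the pilot. They are CD45-negative and can trap particles, mimicking tumour uptake.

- Use about twelve mice per formulation, matched for tumour size, since half will lack metastases. Inject 20 µl, matched for dose and brightness.
- At 24 hours, collect draining axillary and inguinal nodes. Fix in 4% paraformaldehyde for four hours, sink in 30% sucrose and freeze in OCT.
- Cut 10 µm sections every 100 µm. Stain with DAPI, plus anti-CD45 and anti-CD21/35, both Alexa 488, to exclude debris-containing macrophages and FDCs. Outline follicles with IgD on adjacent sections. Avoid detergents and solvents, which can extract particles.
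- Include particle-free tumour-bearing mice, free Cy5, tumour-free nodes and single-colour controls.
- Acquire sequential z-stacks with identical settings.

In QuPath, count intact, nucleated, RFP-filled cells lacking both markers. Report the fraction exceeding the particle-free 99th percentile for Cy5, confirming internalisation in the stacks. Score blind and compare percentages per mouse.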